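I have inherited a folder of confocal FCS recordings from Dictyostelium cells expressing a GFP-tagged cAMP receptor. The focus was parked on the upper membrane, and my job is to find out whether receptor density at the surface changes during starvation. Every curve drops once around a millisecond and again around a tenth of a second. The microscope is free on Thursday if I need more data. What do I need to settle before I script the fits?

The focus is about 2 µm tall and the membrane only 10 nm thick, so I am also recording the cell interior. Receptor on internal membranes could produce that millisecond drop, even without free GFP. If I call it blinking, I may count internal receptors as surface ones. I will fit slow 2D plus fast 3D diffusion, multiplying their sum by a microsecond photophysics term. This is unproven for my amoebae, so on Thursday I will double the pinhole diameter. If the fast time lengthens, it is diffusion. If it holds steady, I will treat it as photophysics.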